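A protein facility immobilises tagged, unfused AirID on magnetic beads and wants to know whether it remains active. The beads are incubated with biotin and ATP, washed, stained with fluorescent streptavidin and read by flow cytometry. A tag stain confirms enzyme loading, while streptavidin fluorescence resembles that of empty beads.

Bead fluorescence arises from biotin that remains attached to protein after washing. This requires both activation of biotin and transfer to an accessible lysine. Early in the reaction, approximately:

signal − background ∝ active enzyme × transfer rate to retained protein × time.

With only AirID present, the transfer term represents self-labelling. That term is substantial for BioID and TurboID but undetectable on blots of unfused AirID, for unresolved reasons. When it is near zero, active and dead enzyme give the same reading. The evidence is limited, and cytometry might reveal traces, but dark beads cannot establish inactivity.

It follows that the facility must supply a protein that accepts biotin. Incubate the enzyme beads with biotin, ATP and an AviTag substrate. Remove them, capture the substrate on fresh beads through another tag, then wash, stain and measure. Fluorescence above a no-enzyme control establishes catalysis.

Proximity labelling requires a further test with a bait fusion and known partner, controlled with free AirID and a non-interactor. Measure the partner separately, because the fusion itself can become labelled.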